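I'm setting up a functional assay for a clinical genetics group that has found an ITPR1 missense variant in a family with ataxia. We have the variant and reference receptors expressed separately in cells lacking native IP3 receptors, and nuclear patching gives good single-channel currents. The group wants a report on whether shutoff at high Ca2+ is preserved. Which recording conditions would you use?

Base the report on Mg-free recordings with 100 µM Na-ATP, close to the receptor's ATP EC50, and 1 µM IP3. Span 0.05 to 300 µM buffered free Ca2+, placing most replicates well above 10 µM, where reference activity falls. Add 5 mM ATP as a secondary test. Used alone, that saturating level can make impaired shutoff appear intact, even if you vary IP3. This effect is known for only one site, so report the variant's open probability against the reference at both ATP concentrations.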